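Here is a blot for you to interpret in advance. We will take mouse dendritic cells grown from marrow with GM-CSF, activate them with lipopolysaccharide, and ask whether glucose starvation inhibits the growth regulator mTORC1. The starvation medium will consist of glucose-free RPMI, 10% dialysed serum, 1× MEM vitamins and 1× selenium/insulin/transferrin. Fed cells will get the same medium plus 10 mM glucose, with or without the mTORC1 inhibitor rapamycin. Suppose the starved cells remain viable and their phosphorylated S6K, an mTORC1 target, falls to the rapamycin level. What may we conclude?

The customary approach is to compare fed cells with cells in glucose-free medium and attribute the difference to starvation. Its weakness is that such media are often made up with galactose. In these activated dendritic cells, galactose keeps mTORC1 running and leaves the energy sensor AMPK quiet, whereas a real fall in glucose stops mTORC1 and activates AMPK. With galactose in the bottle, you would miss the response.

Now read our ingredients. Nothing takes the place of glucose, and dialysis has removed the small sugars from the serum. These cells really will be short of sugar, so the ordinary comparison is the right one.

Let us walk through it. Give the cells 100 ng/ml lipopolysaccharide for 8 hours. Wash away the old medium, and divide them among starvation medium, fed medium, and fed medium containing 20 nM rapamycin. Leave them for 20 hours, take the planned viability count, and lyse them with phosphatase inhibitors present. Load equal amounts of protein, blot phosphorylated and total S6K, and divide the first signal by the second for each lane.

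The fed lane tells you what active mTORC1 looks like, and the rapamycin lane tells you what remains when it is off. Place the starved lane between those two marks. In our supposed result it sits beside rapamycin, and the cells are alive, so cell death does not explain the missing band.

You might ask whether the cells detect glucose itself or simply run low on fuel. This design leaves that open, but our question was whether glucose starvation inhibits mTORC1, and the answer is the same under either explanation. Run the three conditions as planned, and if the blot looks as we supposed, report that glucose starvation shuts down mTORC1 in these cells.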